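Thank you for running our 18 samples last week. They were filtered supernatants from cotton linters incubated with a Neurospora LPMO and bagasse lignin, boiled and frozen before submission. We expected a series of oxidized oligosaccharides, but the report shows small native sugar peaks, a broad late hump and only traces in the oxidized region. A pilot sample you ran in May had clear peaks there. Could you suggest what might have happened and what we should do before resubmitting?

My best guess is that little oxidized product reached the vials, either because the reactions underperformed or because it degraded during boiling. The late hump is probably soluble lignin, which a lignin-only blank would confirm.

Did the lignin batch, its preparation, the enzyme or the boiling step change after May? Washed or aged lignin can be a weaker reductant, and enzyme can lose activity. Leaving lignin and cellulose in warm buffer for a day before adding enzyme may also lower the yield, though not in every system. Also check which LPMO you have, since several from Neurospora oxidize C4. Those products degrade with heat and in alkaline eluent, partly into native sugars. Lignin fouling of the column is also possible, so ask us to rerun one sample with and without an oxidized standard spike, alongside any remaining May material.

Before repeating all 18, send a small set: enzyme and linters with lignin, the same with 1 mM fresh ascorbate instead, and both without enzyme. If you presoak, check its effect by including a reaction with dry lignin, linters and enzyme added together. Split each, boiling one half and passing the other through a rinsed 3 kDa filter. Keep them cold at pH 5 to 6.

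If only unboiled halves show peaks, switch to ultrafiltration. If skipping the soak helps, drop it. If only ascorbate works, use fresh, unwashed lignin. If neither donor works, reload the enzyme with copper, desalt and test it on phosphoric acid swollen cellulose. Poor spike recovery would instead call for column cleaning and sample cleanup.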